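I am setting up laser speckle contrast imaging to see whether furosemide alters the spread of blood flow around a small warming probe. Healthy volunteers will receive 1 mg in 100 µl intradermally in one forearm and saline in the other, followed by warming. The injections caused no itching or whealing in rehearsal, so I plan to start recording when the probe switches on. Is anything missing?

Start recording before you inject, and add unwarmed furosemide and saline sites. Skin that feels normal can still flare. Expect roughly 3 cm² from saline and about double from your dose, which could pass for an enhanced heat response.

At matched times, measure the connected area exceeding each site's pre-injection mean by two standard deviations. Within each person, subtract the unwarmed drug-minus-saline difference from the warmed one. Read the remainder cautiously, because areas need not simply sum. These sizes are tentative and laboratories report conflicting results, so pilot both injections under your speckle camera.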